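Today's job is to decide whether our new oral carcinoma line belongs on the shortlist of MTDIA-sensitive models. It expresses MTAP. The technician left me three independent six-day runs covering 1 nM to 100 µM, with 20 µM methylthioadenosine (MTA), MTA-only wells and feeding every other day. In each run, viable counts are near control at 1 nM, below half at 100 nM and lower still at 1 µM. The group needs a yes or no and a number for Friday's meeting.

The usual approach is to read the IC50 at six days, and its weakness is that slow responders can look resistant. Some lines show nothing that early, possibly because they raise MTAP, yet reach nanomolar IC50s by day 12. If I were about to discard a line over a flat curve, I would need that longer course with added MTA.

Here, though, the counts are already below half at 100 nM in every run. There is no missing response to wait for, so I can analyze the data as they are.

1. I'll confirm from the records that the MTA-only cultures kept growing and were not overcrowded at harvest, since every ratio depends on them.
2. Within each run, I'll average the replicate viable counts at each dose and divide by the mean for that run's MTA-only wells. That keeps any effect of the supplement from being credited to the inhibitor.
3. I'll plot those ratios against log concentration, fit a dose-response curve for each run and check that it follows the points.
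4. I'll read the absolute IC50 where each curve crosses 0.5. The raw counts put this between 1 and 100 nM, so anything outside that interval would send me back to the fit.
5. I'll summarize the three estimates with their geometric mean and range.
6. I'll label the result as a six-day IC50 with 20 µM MTA, because both conditions affect the number.

Longer treatment might lower the value, so I won't describe it as the line's final potency or claim that it holds without added MTA. Neither point changes the decision I was asked to make. The answer for Friday is yes, and the line goes on the shortlist without another experiment.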